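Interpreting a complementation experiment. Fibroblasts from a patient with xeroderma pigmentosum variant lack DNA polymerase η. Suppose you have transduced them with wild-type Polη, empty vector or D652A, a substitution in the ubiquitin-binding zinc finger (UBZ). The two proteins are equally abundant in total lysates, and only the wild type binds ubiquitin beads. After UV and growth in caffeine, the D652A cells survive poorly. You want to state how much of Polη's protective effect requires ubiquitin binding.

A mutated UBZ can harm Polη more than a missing one. Point mutants may accumulate poorly on chromatin despite normal expression, so their sensitivity can overstate the need for ubiquitin binding. Also express residues 1–511, which lack the UBZ, with an added nuclear localization signal. Immunoblot chromatin fractions with and without UV. If D652A is depleted there and rescues worse, estimate the contribution by comparing the truncation with full-length Polη mutated in PIP2, the PCNA-binding box it also loses. Repeat that comparison with all PIP boxes disabled, since redundancy can conceal a contribution.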